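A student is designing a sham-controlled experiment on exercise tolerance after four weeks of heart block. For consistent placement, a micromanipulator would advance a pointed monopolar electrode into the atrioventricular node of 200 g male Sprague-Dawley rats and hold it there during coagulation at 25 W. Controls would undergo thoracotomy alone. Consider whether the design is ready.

**Does steadier placement remove the main danger?**

No, the point is still embedded. In these rats, embedded needles commonly stick at this power, with fatal bleeding.

**What should the holder carry?**

It should carry a blunt, polished 0.8 mm tip, lowered onto the surface over the node, clear of the aorta. Three seconds at 25 W blocks most such rats for four weeks.

**What should precede randomization?**

Since laboratories disagree and needles sometimes work, pilot this rig in a few rats. Proceed if fatal bleeds are uncommon and most remain blocked at week four.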